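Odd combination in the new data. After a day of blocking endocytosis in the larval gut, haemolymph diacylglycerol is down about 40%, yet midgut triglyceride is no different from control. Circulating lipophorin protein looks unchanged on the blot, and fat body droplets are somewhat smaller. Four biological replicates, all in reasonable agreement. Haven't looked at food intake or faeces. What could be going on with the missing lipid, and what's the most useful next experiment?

My best bet is that the gut did retain lipid, but a day is too late to see it. With a dynamin block, droplets build up within 3 to 6 hours and are largely gone by 24, possibly because lipid entry falls too. Other endocytic blocks may differ. Normal lipophorin protein with less diacylglycerol suggests underloaded particles, and the smaller fat body droplets fit a shortfall in supply.

These could explain the missing lipid:

- They are eating but absorbing poorly. Loss of normal membrane traffic could disturb digestion or uptake, leaving the lipid in the faeces.
- They are eating less. A day of endocytic blockade can make the gut sick enough to suppress feeding.
- Export is impaired, but the lipid isn't stored as triglyceride. It could be oxidised or held as diacylglycerol or free fatty acid, so check those bands if you have TLC plates. A local build-up could also be diluted in whole midgut extracts, which staining would reveal.

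I'd run a Nile red time course next, at 0, 3, 6, 9, 12 and 24 hours, with controls shifted alongside. If droplets rise and then fall, repeat the lipid measurements at the earliest strong loading, probably around 6 hours.

Measure food intake in siblings at 6 and 24 hours. Give stage-matched blocked and control larvae food containing about 1% Brilliant Blue for 20 to 30 minutes at the induction temperature. Rinse them, homogenise groups of ten, spin, and read the supernatant at about 630 nm against undyed larvae. Keep the feed short so that dye isn't yet being excreted.

If intake is down, use a time when feeding is still normal, and see whether food-restricted controls reproduce your pattern. If there's no such window, use clones so the animal keeps eating.

If intake is normal, do a pulse and chase with labelled fatty acid, measuring gut, haemolymph, carcass and faeces. Excess faecal label means malabsorption, retention in gut tissue means an export defect, and low total recovery suggests oxidation. A radiolabel is best for this accounting, as fluorescent analogues are handled differently.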